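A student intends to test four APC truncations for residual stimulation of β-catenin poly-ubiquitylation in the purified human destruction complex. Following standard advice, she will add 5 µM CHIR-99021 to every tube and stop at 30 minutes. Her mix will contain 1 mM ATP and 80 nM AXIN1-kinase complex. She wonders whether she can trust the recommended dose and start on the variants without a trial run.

Question 1. Can she rely on that dose without checking it?

No, although her approach is right. With uninhibited kinases, partly active truncations show no clear gain over no APC. Partial GSK3 inhibition reveals them by suppressing the reaction more when APC is absent. However, 5 µM is the dose for 5 mM ATP and 150 nM AXIN1-CK1α-GSK3β, with 1 µM β-catenin, 200 nM APC and 100 nM neddylated SCF-βTrCP at 25°C. CHIR-99021 competes with ATP, and she has both less ATP and less kinase, so the same dose could slow her reaction too much. She needs her own titration.

Question 2. How should she run and interpret the pilot?

She should test wild-type APC and no APC in her own mix, using vehicle and a dose series extending well below 5 µM. She should sample at about 2, 5, 15 and 30 minutes and divide poly-ubiquitylated β-catenin by total β-catenin in each lane. Fold stimulation is the wild-type fraction divided by the no-APC fraction at the same dose and time. The best dose gives a large ratio with readily measurable product.

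The time course also tests what limits her window. A vehicle ratio that starts high and falls as substrate runs out points to a ceiling, in which case earlier sampling may be enough. If only the drug raises the ratio at equal no-APC conversion, substrate exhaustion cannot be the entire explanation.

Question 3. How should she then compare the variants?

Every run needs wild type, no APC and a negative control without the AXIN1-kinase complex, since partial inhibition leaves the reaction running. As a guide, the reference conditions give roughly sixfold stimulation for wild type, about half that for T1556* and Q1338* alike, and none for S811*. If her pilot shows a wide window with vehicle, she can drop the drug. Otherwise she should hold ATP and kinase constant, add her best dose to every tube, and count as active the variants that reproducibly exceed no APC.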